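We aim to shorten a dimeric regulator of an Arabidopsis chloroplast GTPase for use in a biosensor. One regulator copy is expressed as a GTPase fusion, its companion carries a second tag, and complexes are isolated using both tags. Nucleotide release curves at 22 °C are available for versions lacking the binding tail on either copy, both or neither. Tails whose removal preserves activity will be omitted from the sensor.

Each variant must pass an integrity check before its rate informs the design. Trimming the fused copy's tail can remove a GTPase contact that holds the complex together. Escaped companions then form wild-type dimers, potentially disguising the loss of function.

We will measure every variant by size exclusion with multiangle light scattering in assay buffer at 22 °C. A tail will be omitted only when its deletion is both active and a single species of the intended mass. Variants showing free dimers or oversized assemblies will be recorded as mixtures, leaving that tail's role unresolved.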